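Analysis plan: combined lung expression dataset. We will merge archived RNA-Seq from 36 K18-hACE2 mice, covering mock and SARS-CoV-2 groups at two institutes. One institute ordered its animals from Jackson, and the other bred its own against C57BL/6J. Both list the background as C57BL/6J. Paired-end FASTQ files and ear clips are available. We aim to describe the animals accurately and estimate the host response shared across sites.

Before merging, we will determine Nnt genotype for every mouse, purchased animals included. The line's SJL/J ancestry can supply an intact allele, so the listed background does not establish the C57BL/6J deletion.

We will extract retained exon 2 and deleted exon 9 from a full-length transcript, confirming that the latter lies inside the deletion. BBDuk will count raw read pairs with an exact 31-base match to each, once per pair. Gene totals are unsuitable because the deleted allele is transcribed and the reference genome is C57BL/6J.

Clear support for both exons will identify a carrier. For mice without exon 9 reads, we will calculate:

Expected count = exon 2 count × (exon 9/exon 2 ratio in similarly prepared carriers) ÷ 2.

We will call homozygous deletion only when this comfortably exceeds five. Ear-clip PCR will resolve uncertain calls and zygosity.

Genotype will be recorded apart from source and tabulated against institute and treatment. It will enter the model if it varies independently. If it tracks institute, we will report confounding without attributing site differences to Nnt.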